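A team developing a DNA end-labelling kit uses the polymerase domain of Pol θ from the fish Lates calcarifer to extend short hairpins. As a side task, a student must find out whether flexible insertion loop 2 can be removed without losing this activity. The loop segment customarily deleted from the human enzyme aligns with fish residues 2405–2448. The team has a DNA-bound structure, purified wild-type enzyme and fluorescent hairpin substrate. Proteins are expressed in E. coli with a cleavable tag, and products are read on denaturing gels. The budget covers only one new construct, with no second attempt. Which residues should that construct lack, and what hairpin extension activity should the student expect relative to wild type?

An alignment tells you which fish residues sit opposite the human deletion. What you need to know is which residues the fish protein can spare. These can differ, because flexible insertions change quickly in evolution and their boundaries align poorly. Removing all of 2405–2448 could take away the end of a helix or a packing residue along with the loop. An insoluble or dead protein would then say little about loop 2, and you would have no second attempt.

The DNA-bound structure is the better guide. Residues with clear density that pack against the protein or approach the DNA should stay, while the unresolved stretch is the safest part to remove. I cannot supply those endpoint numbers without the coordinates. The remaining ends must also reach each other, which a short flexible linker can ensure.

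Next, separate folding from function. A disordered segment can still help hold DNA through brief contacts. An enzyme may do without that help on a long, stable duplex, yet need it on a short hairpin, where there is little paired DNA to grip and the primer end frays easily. Which part of loop 2 would actually supply that help? A residue that holds the primer in position is likely to be held still itself, and so to appear in the DNA-bound structure. That favours the ordered hinges, which you are keeping, over the unresolved middle. Even if the customary deletion damages the enzyme, the cause could be a single contact at its edge, so inspect both ends for arginine or lysine beside the primer.

The structure cannot prove that brief contacts are negligible. Only experimental evidence on the fish enzyme, so far sparse, suggests that they matter little for this reaction, and that the important residue at the deletion's boundary is R2448. That knowledge is limited to short hairpin extension. Titrating your construct beside wild type would reveal whether it holds for your substrate.

Delete the unresolved part of 2405–2448, keeping R2448 and all ordered flanks, and join the ends with a short flexible linker. Expect hairpin extension close to wild type. Read the comparison before the substrate runs out, or a small defect could go unnoticed.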